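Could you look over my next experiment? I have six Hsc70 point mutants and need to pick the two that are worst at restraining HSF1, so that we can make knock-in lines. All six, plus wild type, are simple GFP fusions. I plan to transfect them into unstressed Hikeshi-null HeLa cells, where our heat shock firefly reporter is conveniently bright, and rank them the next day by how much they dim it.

Add a classical nuclear localization signal to all seven constructs before ranking anything. Without Hikeshi, even your wild-type fusion will probably brighten the reporter. It stays mostly outside the nucleus, away from HSF1, and may instead stabilize cytoplasmic luciferase, although that mechanism is untested. An inactive mutant could then give the least light and pass for your best repressor.

Confirm nuclear GFP, check that targeted wild type dims the signal with increasing dose, and compare mutants at matched expression. Keep untargeted wild type as a control, and verify your two choices by HSPA1A qPCR.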